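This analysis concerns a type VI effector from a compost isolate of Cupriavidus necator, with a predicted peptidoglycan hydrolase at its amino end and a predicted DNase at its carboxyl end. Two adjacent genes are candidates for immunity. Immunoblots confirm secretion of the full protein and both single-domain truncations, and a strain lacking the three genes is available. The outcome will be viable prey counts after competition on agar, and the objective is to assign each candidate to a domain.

Because kin lacking immunity may still tolerate an active, delivered domain, self-competition could overlook one pair. We will therefore also use laboratory E. coli, after confirming its susceptibility to each domain. Attackers will lack all other antibacterial effectors, secrete Hcp and, with empty vector, kill no more than secretion-deficient controls. Within each species, we will compare log counts of prey carrying neither, either or both candidates. Protection against a truncation by exactly one candidate will define a pair, even if seen only in E. coli. Truncations killing neither species will remain unresolved pending other prey or conditions.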